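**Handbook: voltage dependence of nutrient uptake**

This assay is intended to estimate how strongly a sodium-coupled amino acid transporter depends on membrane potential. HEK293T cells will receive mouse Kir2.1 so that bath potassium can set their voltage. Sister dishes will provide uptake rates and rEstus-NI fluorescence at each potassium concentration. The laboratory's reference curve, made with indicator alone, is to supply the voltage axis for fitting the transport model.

1. **Build the assay around rEstus2s-A79W instead.** Overexpressed mouse Kir2.1 cuts the rEstus-NI response by about half and shifts its midpoint positive. The reference curve would give a false voltage axis and bias the fitted transport parameters. The replacement is slightly slower than ordinary rEstus2s but virtually free of this interference.

2. **Use 0.5 µg each of sensor and channel plasmid per 35-mm dish.** Protection is established at this dose, with this channel, in these cells.

3. **Validate any departure from those conditions.** Protection may not carry over. Clamp several cells from −120 to +80 mV with the channel and several with filler, holding sensor DNA constant. Confirm channel current and include strong expressers, since losses vary between cells. Require matching response size, midpoint and scatter.

4. **Follow up a mismatch with nonconducting Kir2.1-V302M.** Interference does not require current. If distortion persists, replace the sensor or channel and retest. If it clears, check the clamp and mutant expression.

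5. **Make a fresh reference curve.** Each indicator needs its own, so fit uptake against voltages from the rEstus2s-A79W calibration.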